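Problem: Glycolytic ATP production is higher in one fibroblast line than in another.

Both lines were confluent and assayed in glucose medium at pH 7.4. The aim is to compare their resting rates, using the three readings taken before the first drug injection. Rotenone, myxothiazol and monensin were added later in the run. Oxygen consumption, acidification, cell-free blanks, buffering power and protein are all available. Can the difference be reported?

Diagnosis: Check which readings enter the result. Once respiration is blocked and monensin is present, cells can acidify the medium even without sugar, which may inflate estimates of maximum glycolytic capacity. Those estimates call for matched sugar-free wells. Here the acidification readings all precede the drugs, so that background does not apply and nothing should be deducted for it.

Action: Use the ordinary calculation.

1. Subtract the cell-free rate from the resting acidification rate.
2. Divide by buffering power, in mpH/pmol H⁺, to obtain total proton production.
3. Find mitochondrial oxygen consumption by subtracting the inhibitor-resistant rate from the resting rate.
4. Subtract 0.95 times that value from proton production. This matters because the cells were respiring, and a difference in CO₂ output could otherwise pass for a difference in glycolysis.
5. Convert the remainder at one ATP per proton and divide by protein. Glucose-fed cells with negligible growth suit this conversion.

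If the difference holds across independent experiments, report it as a difference in resting glycolytic ATP production.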